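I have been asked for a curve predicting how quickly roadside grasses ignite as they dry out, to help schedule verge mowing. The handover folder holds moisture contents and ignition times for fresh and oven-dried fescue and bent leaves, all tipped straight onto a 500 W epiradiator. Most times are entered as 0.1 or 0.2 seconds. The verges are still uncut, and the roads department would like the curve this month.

Those times are about as long as it takes to tip a sample out. The leaves evidently lit on contact, so my curve would come out flat even if moisture mattered greatly. More runs would repeat the problem. I need new measurements under weaker heating.

I will hold the leaves on 2-mm mesh about 1 cm over the disc, aiming for 370–400 °C at the bare mesh and an upward airflow of 0.1 m/s. Each filmed run gets 0.2 g of 2-cm pieces.

That should stretch delays to a few seconds, but support for these settings is slim. Before fixing the height, I will check that my driest leaves take clearly longer than loading and my wettest still flame.

Then I can split each plant's leaves, testing one portion within 48 hours of sealing it and drying the other at 70 °C for at least 48 hours. I will fit fresh delay minus dry delay against moisture, calculated as (fresh mass − dry mass)/dry mass. The curve will describe leaf ignition only, since standing verges may burn differently.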